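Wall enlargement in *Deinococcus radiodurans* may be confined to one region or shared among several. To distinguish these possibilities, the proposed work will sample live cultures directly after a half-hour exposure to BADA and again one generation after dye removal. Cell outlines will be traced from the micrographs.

Tracing will use a Nile Red membrane counterstain, because BADA labels the periphery but essentially misses growing septa, merging sisters into one outline. This behavior is not widely confirmed and will be verified in the first sample.

The persistent boundary between labeled and unlabeled wall will define two regions. Their lengths in single starting cells will be compared, by Mann–Whitney test, with their lengths around daughter pairs at the matching stage, omitting newly formed septa. Green elongation will be scored as peripheral growth, and red-only elongation as growth of septum-derived wall.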